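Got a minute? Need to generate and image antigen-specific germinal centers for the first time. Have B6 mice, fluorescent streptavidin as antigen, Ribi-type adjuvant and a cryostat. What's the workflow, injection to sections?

Immunize subcutaneously, take the draining nodes at days 10 to 14, and stain sections with fluorescent streptavidin. Use unlabeled streptavidin for injection if you can, since injected label can persist on follicular dendritic cells (FDCs), and PE or APC are strong immunogens themselves. Otherwise, detect with a different color.

Warm and vortex the adjuvant as directed, then mix it 1:1 with azide-free antigen in PBS. Under your approved protocol, give three to five mice 20 µg each, as 50 µL on each side of the tail base. Include an adjuvant-only control and ideally a mouse given an unrelated protein. If you prefer spleen, which is easier to find and cut, give 50 µg in 200 µL intraperitoneally.

Collect the inguinal nodes, trim off the fat, and fix in 4% paraformaldehyde for one to two hours at 4°C. Wash, leave in 30% sucrose overnight, and freeze in OCT on dry ice. Embedding control and immunized nodes together gives you identical staining conditions. Cut 10 µm sections at about minus 20°C onto charged slides, sampling several depths, and air dry for 30 to 60 minutes.

Rehydrate and block with 2% BSA, Fc block and 0.1% Triton. Stain overnight at 4°C with streptavidin at 2 to 5 µg/mL and directly conjugated antibodies to IgD, GL7 and CD35. Avoid biotinylated antibodies, which would capture your probe. Preincubating the probe with excess free biotin prevents binding to tissue biotin, whereas a streptavidin blocking kit would mask the BCRs you want.

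Look for GL7-positive, IgD-negative patches with FDCs at one pole. Specific germinal center cells stain dimly, while plasma cells are very bright, so set exposure for the former. If only plasma cells stain, try 1% paraformaldehyde or fresh-frozen sections fixed in cold acetone. If germinal centers are scarce, boost the next cohort at day 21 and harvest a week later.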